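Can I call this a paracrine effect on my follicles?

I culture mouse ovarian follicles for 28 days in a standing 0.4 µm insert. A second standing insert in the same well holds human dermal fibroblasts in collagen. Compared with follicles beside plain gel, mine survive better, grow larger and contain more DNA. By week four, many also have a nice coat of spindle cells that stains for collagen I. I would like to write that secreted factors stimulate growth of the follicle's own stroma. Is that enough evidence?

That late coat of spindle cells formed after weeks of sharing a well floor with a fibroblast gel, so it could be human. Fibroblasts can reach a neighboring 0.4 µm insert within about three weeks and bury its contents in cells and matrix. That would add size and DNA while your follicles still looked healthy. Neither spindle shape nor collagen I tells you whose cells they are.

The evidence is limited to microscopy without lineage tracing, the route is unknown, and other labs' results are mixed, so check whether it happens in your wells.

1. Choose a source marker. Your species difference lets you use a human-specific nuclear antibody. Tracking dyes would dilute over four weeks.
2. Most importantly, stain the follicles with their coats intact. Use the fibroblast gel as a positive control and unexposed follicles as a negative control. Do this before interpreting size or DNA.
3. In the next run, keep the plain gel controls and also pair fibroblast gels with empty inserts. Cells in those inserts demonstrate crossover. Clean ones do not clear the other wells, since follicles might attract cells.
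4. Inspect floors, insert walls and follicles at least weekly, noting whether the benefit precedes any arrivals. If visibility is poor, fix spare wells around days 14 and 21.
5. At harvest, photograph the follicles before lifting or rinsing them. Stain both membrane faces and the floor for nuclei.
6. Report the fraction of wells with crossover, and calculate the effect with and without them. If you find any, try hanging inserts or fresh plates at each feeding, then recheck.
7. Give separate follicles filtered conditioned medium. A reproduced benefit supports contact independence, while failure could mean that the factors are unstable or that signaling must run both ways.

For now, write that co-culture improved survival and that contact was not excluded.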